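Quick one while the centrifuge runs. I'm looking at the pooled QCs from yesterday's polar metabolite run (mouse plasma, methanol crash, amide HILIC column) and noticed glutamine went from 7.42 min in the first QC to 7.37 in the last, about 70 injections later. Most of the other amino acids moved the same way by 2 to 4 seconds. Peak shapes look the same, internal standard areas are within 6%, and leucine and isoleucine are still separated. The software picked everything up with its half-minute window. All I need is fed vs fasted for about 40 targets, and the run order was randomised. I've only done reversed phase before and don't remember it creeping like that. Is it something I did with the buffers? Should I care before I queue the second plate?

No, you don't need to worry, so go ahead and queue the second plate. Three seconds over 70 injections is under 1% of the retention time, which is good for amide HILIC. Your peak shapes and internal standards are steady, leucine and isoleucine are resolved, and randomising protects the fed versus fasted comparison.

Nothing here suggests a buffer mistake. HILIC retention depends on a water layer on the stationary phase, which settles slowly and responds to small changes in solvent composition, temperature and accumulated plasma matrix. A slight shared creep is therefore more common than in reversed phase.

Keep the method as it is, including the re-equilibration time. Use the same batch of mobile phase if there is enough for the whole plate, and keep the bottles capped. If the column has been standing, run five to ten conditioning injections of pooled QC first, then use the same pool every eight to ten samples. Fresh buffer may shift things by more than yesterday's drift, so check that the first proper QC sits comfortably inside your windows, and that leucine and isoleucine are assigned correctly.

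I'd only investigate if peaks approached the window edges, that pair began to merge, or QC CVs rose above about 20% for targets you care about. In that case, make fresh mobile phase, then wash and re-equilibrate the column. When you combine the plates, use ratios to the internal standards and include plate as a factor in the analysis.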